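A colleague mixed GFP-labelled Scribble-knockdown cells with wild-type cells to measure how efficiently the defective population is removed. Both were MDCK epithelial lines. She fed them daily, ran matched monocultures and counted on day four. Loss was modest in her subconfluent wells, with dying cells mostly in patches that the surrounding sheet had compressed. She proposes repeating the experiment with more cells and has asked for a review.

Most people would seed more heavily next, and here that is the right choice.

It would be a poor choice for mouse embryonic stem cells with mitochondrial defects differentiating in N2B27. Those losers die when extracellular proline represses the ATF4 stress response that sustains them. Crowding can shelter them, probably by draining proline, so sparse plating gives stronger elimination. Reports on that vary among labs, and anyone using those cells should check with a density series.

Her cells, however, are Scribble-depleted MDCK cells dying where they are squeezed. This is mechanical competition, which crowding promotes, so she has no reason to thin the cultures or adjust proline.

She should go ahead with her present density, twice that and four times that, keeping the mixing ratio and feeding unchanged. Each needs a knockdown monoculture at the same total density. She can divide final by seeded knockdown counts to get expansion, then report 1 − (coculture expansion / monoculture expansion). A density that gives clear loss while monocultures stay healthy will serve.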